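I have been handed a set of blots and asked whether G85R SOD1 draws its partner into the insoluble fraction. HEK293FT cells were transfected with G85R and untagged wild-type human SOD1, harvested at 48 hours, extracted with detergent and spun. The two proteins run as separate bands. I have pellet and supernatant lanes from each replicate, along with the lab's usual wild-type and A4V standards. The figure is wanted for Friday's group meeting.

A pellet collects whatever the detergent fails to dissolve, regardless of how it got that way. A pelleted partner is therefore informative when it would otherwise have stayed soluble. That condition fails for the engineered monomer F50E/G51E, which becomes about as insoluble as A4V by itself after 48 hours of overexpression in these cells, even though fluorescent fusions of the human version look soluble.

My partner is untagged wild-type SOD1. It barely pellets by itself, and it carries neither interface substitutions nor a tag that could change that. The wild-type standard is this very construct, so I can read the blots in the ordinary way without requesting more transfections.

I will measure the wild-type band in each fraction, correct for the share of each fraction loaded, and divide pellet signal by supernatant signal. Then I will plot the replicates beside the standards. If the ratio is clearly above the wild-type standard, I will report that G85R shifts its partner into the insoluble fraction. Whether they occupy the same aggregates is a separate question.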